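A sleep researcher naturally assumes that ivermectin, given to silence neurons carrying an engineered channel, changes sleep through those neurons. Yet high doses keep mice awake even without a working channel, so the neurons get undeserved credit.

A lake ecologist likewise expects the inhibitor BES simply to remove the methane made by methanogens. In oxygenated water it can also stimulate production, possibly by photosynthetic bacteria, and subtraction then shortchanges the methanogens. In each field, treated minus untreated includes everything the drug does.

Exercise.

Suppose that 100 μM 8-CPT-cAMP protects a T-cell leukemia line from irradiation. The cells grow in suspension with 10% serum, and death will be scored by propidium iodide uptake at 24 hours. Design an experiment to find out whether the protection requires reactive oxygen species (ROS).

Solution. You will have to remove ROS with a drug and interpret a difference. The scavenger corresponds to ivermectin or BES, and death to wakefulness or methane. If it opens another way to die, protection will seem to vanish and the role of ROS will be exaggerated.

No analogy tells you which scavenger does this. In B-cell precursor leukemia, the customary choice, N-acetylcysteine (NAC), causes heavy apoptosis when combined with 8-CPT-cAMP, apparently independently of scavenging. In T cells that is a suspicion to test. Ivermectin betrays itself when given alone, but NAC does not, so your control must contain the agonist too.

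Start with 100 μM ascorbate, which avoids this killing in the B-lineage cells. Compare vehicle, agonist, ascorbate and both in unirradiated T cells at 24 hours, and change scavenger if the mixture kills clearly more than either component. If it passes, pretreat for an hour, add agonist, irradiate 45 minutes later, and ask whether ROS and protection both fall.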